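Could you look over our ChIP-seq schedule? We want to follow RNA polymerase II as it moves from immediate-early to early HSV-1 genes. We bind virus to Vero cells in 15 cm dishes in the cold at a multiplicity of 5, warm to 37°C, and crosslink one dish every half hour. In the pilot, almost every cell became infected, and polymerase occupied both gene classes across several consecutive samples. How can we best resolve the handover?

Change the temperature first. Each dish pools cells that began expression at different times, so the overlap may reflect mixed stages. Much of that variation apparently develops inside the nucleus, which makes tighter entry an unlikely cure.

Bind at a multiplicity of about 20 for one hour at 4°C, rocking every 15 minutes, and wash once with cold PBS. Five already infects nearly everything, but 20 brings the typical cell closer to the earliest starters. Warm rapidly to 39°C, call that time zero, and hold it until crosslinking. This narrows onset most. Rehearse the warming with a probe in a dummy dish, skip serum starvation, and collect time-matched 39°C mocks because heat alters host transcription.

Support comes mainly from a heat-responsive CMV reporter in Vero cells and is weak for late stages. Before sequencing, image a native viral gene reporter every ten minutes at both temperatures, following a few hundred nuclei per replicate well. Take onset where a quadratic fitted to each early trace meets baseline, and compare interquartile ranges and first-to-median intervals.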